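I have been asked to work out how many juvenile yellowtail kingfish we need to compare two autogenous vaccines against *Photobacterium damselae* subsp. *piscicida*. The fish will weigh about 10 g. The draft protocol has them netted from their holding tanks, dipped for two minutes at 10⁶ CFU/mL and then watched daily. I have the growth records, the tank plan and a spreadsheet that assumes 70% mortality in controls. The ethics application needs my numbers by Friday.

My numbers depend on that 70%, which I doubt we would reach. Briefly dipped, intact kingfish die infrequently and erratically even at 10⁷ CFU/mL, so more bacteria probably won't help. I'll request approval for one 1–2 mm tail cut under anesthesia just before immersion, which makes mortality follow dose. Since the evidence is thin, I'll pilot 10⁴–10⁷ CFU/mL in cut and intact fish, then base the sample size on a dose giving 60–80% mortality. Marked groups can share tanks, because uninjured fish rarely catch this from tankmates. Cut, sterile-bath controls, housed both with them and apart, will check for spread through wounds.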